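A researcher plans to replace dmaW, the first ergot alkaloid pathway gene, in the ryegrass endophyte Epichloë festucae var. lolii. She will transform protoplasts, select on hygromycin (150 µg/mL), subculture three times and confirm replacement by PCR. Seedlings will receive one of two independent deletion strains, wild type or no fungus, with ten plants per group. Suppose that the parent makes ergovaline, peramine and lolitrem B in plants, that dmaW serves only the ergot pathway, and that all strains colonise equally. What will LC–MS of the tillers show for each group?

DmaW prenylates tryptophan in the first committed step of ergot alkaloid synthesis, so its loss should remove ergovaline and the pathway's intermediates. Peramine and lolitrem B are made by separate enzymes. If the experiment misled despite correct PCR results and equal colonisation, the fault would have to lie in something that neither check measures.

One candidate is that protoplasting, selection or subculture disabled alkaloid production independently of the deletion. Fungal cultures can acquire such changes, and the wild type has not undergone the same handling. However, hygromycin is absent from the plants, and these pathways are induced during growth in the host, long after any temporary stress. A false attribution would require a heritable defect in both independent strains, confined to the ergot pathway, since a general shutdown would also show in peramine and lolitrem B. That is unlikely after so few passages. An ectopic transformant or complemented strain would provide formal confirmation, but the prediction does not depend on one.

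The opposite error would arise if surviving wild-type nuclei restored ergovaline in a supposed knockout. They would need to persist through three subcultures and escape PCR. Epichloë hyphal compartments are generally uninucleate, which favours purification, so this is also unlikely provided that the PCR tests for loss of the dmaW coding sequence as well as for the new junctions.

The expected result therefore stands. Wild-type-infected tillers will contain ergovaline, usually with its epimer ergovalinine, together with peramine and lolitrem B. Both deletion groups will lack detectable ergovaline and earlier pathway products such as chanoclavine, while retaining peramine and lolitrem B at broadly wild-type levels, allowing for plant-to-plant variation. Uninfected plants will contain none of the three alkaloids. This pattern can be attributed to the loss of dmaW.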